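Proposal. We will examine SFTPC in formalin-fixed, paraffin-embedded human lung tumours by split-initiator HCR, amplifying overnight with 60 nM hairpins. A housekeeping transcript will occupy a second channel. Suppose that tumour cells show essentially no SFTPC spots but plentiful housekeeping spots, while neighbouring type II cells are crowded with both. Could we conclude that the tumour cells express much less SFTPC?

Review. Poor RNA preservation would ordinarily cloud a negative result, but the housekeeping signal within the tumour answers that. I also considered the prolonged incubation in concentrated amplifier, which can create signal without a target, probably through sticking or untriggered polymerization. In paraffin sections this can make negative cells look positive, and lowering the hairpins to 6 nM reportedly helps.

To mislead here, though, added spots would have to produce the finding, and they cannot make a cell look empty. Any that occur in the tumour mean that its true count is lower still, while type II cells are already known to express SFTPC abundantly. The conclusion would stand. Proceed with 60 nM overnight as proposed.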